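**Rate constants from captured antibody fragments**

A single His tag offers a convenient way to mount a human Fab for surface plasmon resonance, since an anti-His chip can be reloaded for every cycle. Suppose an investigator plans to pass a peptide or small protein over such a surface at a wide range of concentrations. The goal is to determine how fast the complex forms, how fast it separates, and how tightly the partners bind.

Before fitting, inspect the highest concentrations and truncate association curves ahead of any downturn. Certain Fab-antigen pairs show this fall at high concentrations, most strongly with small peptides. Double referencing does not remove it, and a global 1:1 model cannot accommodate it.

Describe each remaining rise by y = Beq × (1 − exp(−kobs × t)), where Beq denotes the plateau. The gradient of kobs against antigen concentration gives kon. Determine koff from an independent fit of the dissociation phase, then divide it by kon to obtain KD.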